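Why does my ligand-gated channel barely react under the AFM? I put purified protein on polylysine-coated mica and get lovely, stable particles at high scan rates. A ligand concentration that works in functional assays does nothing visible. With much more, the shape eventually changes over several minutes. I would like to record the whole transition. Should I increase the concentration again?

Change the surface first. The coating that keeps your particles so still may also hinder their subunits, and its positive charge may capture a negative ligand such as ATP. More ligand could simply give you a movie of a restrained protein.

Soak freshly cleaved, uncoated mica in 1 M KCl with 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. Exchange into imaging buffer, let the protein settle for about half an hour, and rinse gently. Take baseline frames, then deliver ligand while scanning, ideally by calibrated uncaging. Two frames per second is a sensible start.

Your movie will look messier because many particles will shift. Pick them afresh in each frame, align them and average roughly ten from the same moment, without favoring changed ones or enforcing symmetry. Confirm reversal on washout and include a flash-only control.

This advice comes from P2X4 and the explanation is unproven, so compare surfaces with pH and ligand delivery held constant. If your channel floats off or requires lipids, move to a supported bilayer.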